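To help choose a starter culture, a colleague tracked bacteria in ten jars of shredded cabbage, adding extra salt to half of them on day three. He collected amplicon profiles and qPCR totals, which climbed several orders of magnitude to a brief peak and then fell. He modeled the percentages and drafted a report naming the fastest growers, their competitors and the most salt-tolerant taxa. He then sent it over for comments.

Reading growth straight from a log-ratio Lotka-Volterra fit is customary, but it assumes a steady total, which these jars lack. He should calculate Var(total/mean total). If that reaches roughly 1, he should withdraw the growth ranking, because fitting absolute abundances could produce an unrelated order. Surprisingly, the interactions, the only terms that load multiplies, are likely to change less, and the salt effects least.

This pattern has little testing behind it, and none in cabbage. He can verify it by fitting proportions times scaled totals, subtracting the reference taxon's coefficients, and correlating each parameter class between fits.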